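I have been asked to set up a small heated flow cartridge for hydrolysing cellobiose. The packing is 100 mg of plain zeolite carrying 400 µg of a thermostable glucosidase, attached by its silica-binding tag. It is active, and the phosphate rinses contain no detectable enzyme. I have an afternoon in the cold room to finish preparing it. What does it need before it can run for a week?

Those clean rinses tell me little, since the tag survives buffer anyway. Its grip is reversible, though, and flow will carry off whatever lets go. Plain zeolite has no amines, so I must tie the proteins to each other. My habitual 0.5% glutaraldehyde, used briefly in the cold, could leave around half of them removable.

With only one batch, I will use 10%. Scaling from 100 µL per 5 mg gives 2 mL, made from 800 µL of 25% stock and 1.2 mL of 50 mM phosphate, pH 6. I will rotate the slurry for 90 minutes at 4 °C and wash three times with 10 mL.

Before packing, I will expose a sample to 1 M betaine, pH 6, three times for five minutes at room temperature. A pinch saved before crosslinking should shed its enzyme. I will assay input, eluates and solids. Active eluates would mean too few links, whereas a reduced total would suggest damage or hindered diffusion.

I expect clumps, and 10% is no proven optimum, so I will also track cellobiose conversion under flow.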